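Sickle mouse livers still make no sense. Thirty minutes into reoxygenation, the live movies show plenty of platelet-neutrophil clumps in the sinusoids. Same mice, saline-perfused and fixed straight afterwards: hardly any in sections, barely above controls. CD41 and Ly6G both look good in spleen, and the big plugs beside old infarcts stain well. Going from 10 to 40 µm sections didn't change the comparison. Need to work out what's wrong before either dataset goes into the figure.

Most likely I'm flushing the clumps out with the saline. Loose aggregates would leave while anchored plugs stay, and the good staining and unchanged result at 40 µm argue against a detection problem. The movies could also overstate things, either because I'm counting transient events over time or because surgery and illumination provoke them.

1. I'll start with the existing movies, counting clumps per area in single frames and measuring dwell times. If snapshot counts approach the section counts, allowing for optical thickness, there may be little to explain.
2. Next I'll test washout in three or four sickle mice plus controls at 30 minutes. I'll tie off and remove one lobe before perfusing the rest, then fix 2 to 3 mm slices of both in cold 4% PFA overnight. More clumps in the unperfused lobe would confirm it.
3. I'll score blind, counting Ly6G cells with attached CD41 signal, using unperfused controls to allow for chance contacts in retained blood.
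4. If both preparations are empty, I'll compare freshly visited with repeatedly imaged fields, lower the laser and antibody doses, and check subcapsular sections, since the movies only sample the surface.

If it's washout, the figure gets the movies plus unperfused histology, with the perfused counts described as perfusion-resistant aggregates.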